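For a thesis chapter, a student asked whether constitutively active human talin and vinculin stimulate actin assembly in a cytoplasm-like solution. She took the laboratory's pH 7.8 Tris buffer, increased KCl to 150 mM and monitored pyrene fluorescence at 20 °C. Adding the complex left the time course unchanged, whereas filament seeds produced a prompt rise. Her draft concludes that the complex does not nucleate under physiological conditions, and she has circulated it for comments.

The conclusion is premature because only the salt resembled cytoplasm. Salt screens electrostatic binding, and in a cool, alkaline buffer about half her KCl concentration can be enough to hide this activity. Warmth and lower pH favor assembly, plausibly providing more nuclei for the complex to stabilize. The essential correction is to set all three together.

1. Prepare 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT for use at 37 °C and pH 7.0. Ionic strength, ½Σcz² for concentrations c and charges z, is about 110 mM.
2. Adjust the pH warm. She can use 5 mM Tris, but it falls about 0.03 units per degree of warming, making MOPS a sensible alternative. Prewarm the mixture and measure the temperature in the cuvette.
3. Pilot 1.5–2.5 µM actin alone, reducing it if the lag cannot be resolved.
4. Run actin alone, with each protein and with both, titrating one partner through low micromolar concentrations. Divide each maximum slope by the matching actin-only slope.
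5. Verify the complex at 25 mM KCl, pH 7.8 and 20 °C. Her seeds showed only that the actin polymerizes.
6. If both conditions fail, examine the preparation and constructs. Talin needs its autoinhibition released, beyond merely exposing vinculin-binding sites, and vinculin needs both head-tail contacts disrupted.
7. If the warm reaction succeeds, step KCl toward 150 mM while holding temperature and pH constant.
8. Confirm nucleation by counting filaments with TIRF microscopy. Assess capping, which can tolerate more salt, through elongation from about 100 pM spectrin-actin seeds. Repeat with profilin, which greatly reduces this nucleation, before claiming cellular relevance.

This advice rests on active mutants of one protein pair. The separate roles of temperature and pH are unknown, and activity above 100 mM KCl is something her own titration must establish.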